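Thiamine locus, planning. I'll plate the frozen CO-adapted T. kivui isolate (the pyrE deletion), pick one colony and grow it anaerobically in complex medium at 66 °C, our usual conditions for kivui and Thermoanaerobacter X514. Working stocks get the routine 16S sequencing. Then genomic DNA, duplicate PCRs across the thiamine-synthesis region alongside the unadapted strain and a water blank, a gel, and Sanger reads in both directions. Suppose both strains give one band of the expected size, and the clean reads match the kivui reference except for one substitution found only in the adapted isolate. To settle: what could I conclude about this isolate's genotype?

X514 grows under the same conditions, so a mix-up between cultures could go unnoticed by eye. However, X514 would differ from kivui in its 16S and at many positions across this region, and clean reads matching the kivui reference at all but one base rule that out. Agreement between duplicate PCRs and both read directions also makes a polymerase or base-calling error very unlikely.

I could conclude that the clone I picked is T. kivui carrying a real single-base substitution in the thiamine-synthesis region, absent from the unadapted strain, with the rest of the sequenced stretch unchanged. Record the position, the base change and any predicted amino acid change.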